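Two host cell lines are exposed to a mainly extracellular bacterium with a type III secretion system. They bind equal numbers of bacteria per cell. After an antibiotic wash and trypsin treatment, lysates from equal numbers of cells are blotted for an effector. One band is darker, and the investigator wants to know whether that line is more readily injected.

Start from what survives trypsin. Effector injected from the surface survives, as does effector contained in or secreted by internalized bacteria. Schematically, signal per cell is S = aE + bI, where E and I are external and internal bacteria per cell, and a and b are their average contributions.

The question concerns a. Equal binding does not fix I, which can differ severalfold between lines. Dividing by cell-associated colonies gives (aE + bI)/(E + I), still a mixture. Dividing by E gives a + bI/E, which retains the internal term.

We must therefore measure I separately. On slides infected exactly as for the blot, stain external bacteria, then fix, permeabilize, and stain all bacteria in a second color. Bacteria bearing both colors give E, and those bearing only the second give I. Score about 150 cells per condition across independent experiments.

Compare S₁/S₂ with I₁/I₂ and E₁/E₂. If signal follows I, report greater cell-associated effector with greater internalization. If I is negligible or similar, differing injection remains plausible. Because b is unknown, this reasoning yields no correction factor.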